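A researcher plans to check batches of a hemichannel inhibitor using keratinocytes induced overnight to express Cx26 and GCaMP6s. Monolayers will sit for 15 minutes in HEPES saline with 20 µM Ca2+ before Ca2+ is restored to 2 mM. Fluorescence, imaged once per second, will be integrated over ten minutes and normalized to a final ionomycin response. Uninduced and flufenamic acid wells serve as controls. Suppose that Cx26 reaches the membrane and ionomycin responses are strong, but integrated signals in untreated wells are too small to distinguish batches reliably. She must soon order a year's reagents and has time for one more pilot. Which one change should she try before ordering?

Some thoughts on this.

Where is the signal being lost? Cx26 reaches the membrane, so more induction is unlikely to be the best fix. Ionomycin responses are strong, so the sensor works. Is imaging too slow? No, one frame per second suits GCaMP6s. What does the integral actually measure? Restoring 2 mM calcium soon closes hemichannels, so direct entry should be brief. A large area over ten minutes probably needs the cells to amplify that trigger. Could the preincubation impair them? It might, since 20 µM is severe deprivation.

Should she then go higher, even though low calcium opens the channels? Gating alone cannot answer that, but limited experimental evidence in these cells suggests she should. After 60 µM, calcium return gives a quick spike and then a broad wave at two to three minutes, which provides most of the area. After 20 µM, that wave can disappear and sensitivity falls sharply. Drained stores are a possible cause, though unproven.

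So her one change should be to preincubate in 60 µM calcium. She should hold the monolayers there for 15 minutes at room temperature, record a 20 second baseline, restore 2 mM and image for ten minutes. Ionomycin normalization stays the same, with the area ending just before its addition.

How will she know it worked? Beside a few wells kept at 20 µM, untreated wells should regain the second phase and separate clearly from her uninduced and flufenamic acid controls. If they do, she can order for the 60 µM protocol.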